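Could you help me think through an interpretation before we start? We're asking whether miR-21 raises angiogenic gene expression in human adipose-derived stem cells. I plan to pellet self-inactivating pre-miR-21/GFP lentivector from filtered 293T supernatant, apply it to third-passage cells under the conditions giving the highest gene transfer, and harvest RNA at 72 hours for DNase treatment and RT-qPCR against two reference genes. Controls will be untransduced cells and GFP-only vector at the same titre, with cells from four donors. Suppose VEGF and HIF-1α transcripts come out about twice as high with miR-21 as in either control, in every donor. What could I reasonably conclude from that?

Let's draw the three arms and ask what else could lift only one. We're pushing gene transfer hard, so particle load, any polybrene and pelleted 293T material could all stress the cells, and VEGF responds to stress. But the GFP-only cells get that treatment too, and they sit level with untransduced cells. A hairpin can lower vector yield, so matching titre might mean adding more pellet in the miR-21 arm. Still, that material would have to go from no visible effect to a doubling in every donor, which is unlikely unless the amounts differ greatly.

Next, we look inside the pellet. The producer cells can express miR-21 too, and their vesicles will sediment with the virus. Could we be delivering some ready-made miRNA? We could, but by 72 hours in well-transduced cells, continuing expression should outweigh that single dose. It would also still be miR-21, so our answer would hold.

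Then we ask whether a heavily expressed hairpin could crowd other miRNAs out of the processing machinery, which GFP alone wouldn't mimic. That would require substantial saturation, mainly a concern with very strong Pol III expression. Meanwhile, miR-21 has a straightforward route to this result through targets such as PTEN and Sprouty, which restrain AKT and ERK signalling. A specific effect is the likelier reading.

So we could reasonably conclude that pre-miR-21 overexpression raises VEGF and HIF-1α transcripts about twofold at 72 hours in these cells, consistently across four donors. That supports our hypothesis for these two genes, and measuring mature miR-21 in the same RNA would tell us how much overexpression it took. We wouldn't yet have shown that HIF-1α drives the VEGF rise, since HIF-1α is controlled largely through protein stability, or that the cells are more angiogenic. For those claims, we'd move on to HIF-1α protein and knockdown, secreted VEGF and an endothelial sprouting assay.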